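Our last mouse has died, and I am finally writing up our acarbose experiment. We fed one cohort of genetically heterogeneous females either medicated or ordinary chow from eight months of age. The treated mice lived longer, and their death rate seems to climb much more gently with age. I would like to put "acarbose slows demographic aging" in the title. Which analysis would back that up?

Mortality slope and baseline compensate for each other when fitted, and their shares of a benefit can swing between cohorts while the hazard ratio holds steady. Extra early deaths on acarbose could produce your gentler climb, even with a tiny P value. Title this paper around extended survival, supported by curves and a Cox hazard ratio. Then fit the Gompertz hazard, a·exp(bt), separately to this cohort and an independent one, comparing drug effects on slope with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²). Claim slower aging only if a similar reduction returns. Evidence is too sparse to predict whether it will.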